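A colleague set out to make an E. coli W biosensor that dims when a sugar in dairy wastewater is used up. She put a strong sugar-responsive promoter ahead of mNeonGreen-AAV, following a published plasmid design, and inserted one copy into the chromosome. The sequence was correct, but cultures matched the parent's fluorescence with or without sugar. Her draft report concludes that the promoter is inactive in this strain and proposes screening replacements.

Calling the promoter inactive could discard a perfectly good sensor. AAV is an ssrA degradation tag, and its behavior on plasmids does not predict its behavior in the chromosome. With only one gene copy, it can remove all detectable signal from a strong promoter, probably because the protein is destroyed before it matures.

The most useful change is to substitute ASV. Although listed as the slowest of the three common tags, it acts briskly on mNeonGreen, which is unusually susceptible. She can expect a half-life on the order of an hour and a little over half the untagged brightness. I recommend this sequence of work.

1. Confirm that the host has functional ClpXP, which both tags need, and build the ASV reporter. Keep faster tags only as side-by-side comparisons. If she later measures individual cells, she should check variability, which LVA can increase.

2. Make an untagged reporter at the same position, and compare both with the parent under induction. Single-copy signals can leave little margin. If only the tagged strain stays dark, she needs higher expression or weaker degradation.

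3. Check antibiotic sensitivity, add chloramphenicol and spectinomycin to stop translation, and measure every ten minutes for three hours.

4. Remove background, divide by optical density, and plot tagged over untagged signal. Read the half-life where that ratio has dropped by half. Other fluorescent proteins will probably decay more slowly, and slow-maturing mScarlet-I may brighten at first.

5. Repeat in every growth phase the sensor will encounter, then wash out the sugar to confirm that it reports a known shutoff.

The evidence behind this advice is narrow, and labs do not all agree. Turnover depends on the host and expression level, and performance in long starvation is uncertain, so her own controls should settle the final choice.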